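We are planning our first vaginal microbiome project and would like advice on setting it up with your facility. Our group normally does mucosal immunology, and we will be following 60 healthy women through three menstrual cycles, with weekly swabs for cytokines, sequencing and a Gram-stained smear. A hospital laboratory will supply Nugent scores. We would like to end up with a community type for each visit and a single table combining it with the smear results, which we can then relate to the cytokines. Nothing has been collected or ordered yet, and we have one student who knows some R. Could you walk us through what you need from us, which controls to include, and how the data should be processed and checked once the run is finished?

Plan for about 720 visits, and send us your draft protocol, budget and metadata sheet before ordering. I'd collect three swabs per visit in a fixed order: one for cytokines, one dry flocked swab for sequencing, and one rolled onto a slide. Freeze the first two at −80 °C the same day. Barcode everything with a shared visit ID, and record cycle day, bleeding, contraception, recent sex, antibiotics and pH. Ask the hospital for numerical Nugent scores and all three subscores.

We'd use bead-beating extraction and V3 to V4 16S sequencing, with primers checked for Gardnerella coverage, aiming for at least 20,000 reads per sample. Each plate should carry two extraction blanks, a PCR blank, a mock community and an aliquot of one pooled vaginal sample. Include unused swabs from each lot, and spread participants randomly across plates. Pilot about 20 visits first, including cytokine recovery. Shotgun sequencing is worth the extra cost only if you need strains or genes.

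Your student can remove primers with cutadapt, run DADA2 in R, and screen for contaminants with decontam. Assign species with a vaginal classifier such as speciateIT, because community types depend on separating the lactobacilli. VALENCIA, a Python script, then gives each visit a community state type (CST) and similarity score. Check that your taxon names match its reference, as mismatches can silently distort assignments.

Before analysis, confirm that mocks look right, blanks have few reads and the pooled sample agrees across plates. Repeat samples below roughly 5,000 reads. Join the results by visit ID, keeping one row per visit with CST, subtype, similarity, depth, Nugent score and quality flags. CSTs I, II and V should mostly score 0 to 3, and IV-A and IV-B mostly higher, while III and IV-C vary more. The rare Enterococcus and Staphylococcus subtypes (IV-C2 and IV-C4) often score 0 to 3 despite few lactobacilli, as the score wasn't designed for them, so have those slides re-read before assuming an error. Other clustered disagreements suggest swapped samples.

Finally, model log cytokine concentrations with a random effect for participant, adjusting for cycle phase and assay plate. The student can rehearse all this on public data during recruitment.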